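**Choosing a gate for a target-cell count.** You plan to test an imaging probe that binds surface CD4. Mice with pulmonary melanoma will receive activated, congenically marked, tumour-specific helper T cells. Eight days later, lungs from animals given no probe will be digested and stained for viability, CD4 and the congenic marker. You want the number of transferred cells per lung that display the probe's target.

The probe binds surface CD4, so surface CD4 defines the population to be counted.

A CD4 gate causes trouble when it is meant to capture every transferred cell. With preactivated SMARTA cells in cyclophosphamide-treated hosts, many donors in melanoma-bearing lungs lack CD4 a week after transfer, and omitting them distorts both the total and the functional profile. Here, a donor without CD4 offers the probe no target. It belongs outside the count, however it came to be negative.

**Action.** Gate live single cells, then CD4-positive cells, then the congenic marker, setting the last boundary with mice that received no cells. Convert the events to cells per lung by your normal counting method.

**If staining is dim.** Some digestion enzymes strip CD4, which would hide cells that displayed it in the animal. Compare enzyme-treated and untreated splenocytes to see whether yours do.

**Reporting.** Keep the conventional gate, and give the result as CD4-positive donor cells per lung.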